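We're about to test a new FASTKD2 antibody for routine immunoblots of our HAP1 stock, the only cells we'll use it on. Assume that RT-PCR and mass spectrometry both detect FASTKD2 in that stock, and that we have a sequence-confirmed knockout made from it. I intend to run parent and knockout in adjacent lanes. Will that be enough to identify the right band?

Yes. This test breaks down when the parent makes none of the target, leaving the knockout with nothing to remove. FASTKD2 is present in some labs' HAP1 and undetectable in others, which makes checking your own stock necessary. Your transcript and protein measurements already do that.

Load equal amounts of the two lysates, include a loading control, and look for a band of the expected size in the parent. If it vanishes in the knockout, accept it as FASTKD2 and use the antibody for blots of this stock.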